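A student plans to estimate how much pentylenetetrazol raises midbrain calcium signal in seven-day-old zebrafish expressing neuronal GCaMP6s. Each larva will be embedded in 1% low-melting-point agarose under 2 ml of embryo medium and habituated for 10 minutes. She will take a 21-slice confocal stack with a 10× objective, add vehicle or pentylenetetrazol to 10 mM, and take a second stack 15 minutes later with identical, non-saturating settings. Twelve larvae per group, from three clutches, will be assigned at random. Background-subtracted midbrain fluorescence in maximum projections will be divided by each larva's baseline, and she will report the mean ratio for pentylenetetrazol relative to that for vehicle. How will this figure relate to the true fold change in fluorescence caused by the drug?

GCaMP6s becomes brighter when it binds calcium, so its fluorescence rises with neuronal activity. Brightness also depends on how much indicator a larva expresses and how the animal lies under the objective. Dividing the second measurement by the same larva's baseline removes these fixed differences, while background subtraction and identical, non-saturating settings keep the measured ratio proportional to the change in signal. Pentylenetetrazol reduces inhibition through GABA-A receptors, and 15 minutes at 10 mM allows it to penetrate the dilute agarose and increase activity.

A before-and-after ratio also includes anything else that changes over that interval. The first stack could bleach some indicator, or activity could drift as the larva remains restrained. Bleaching should be slight after a single 21-slice stack at ordinary laser power. More importantly, the vehicle larvae undergo the same illumination, restraint, liquid addition and wait. For drift to distort the final figure, it would have to differ substantially between the groups for reasons other than the drug's action. They are randomly assigned and treated identically through the first stack, so there is no good reason to expect that.

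For illustration, suppose that drift lowers fluorescence to 0.9 of baseline and the drug doubles it. The vehicle ratio would be 0.9 and the pentylenetetrazol ratio would be 1.8. Dividing 1.8 by 0.9 returns the true value of 2. A shared upward drift would cancel in the same way.

Her figure should therefore be a good estimate of the true fold change in midbrain fluorescence caused by the drug at 15 minutes, with no appreciable bias from drift in either direction. Individual larvae will vary because each stack catches fluctuating activity at a particular moment, so she should report the estimate from her twelve larvae per group with a confidence interval.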